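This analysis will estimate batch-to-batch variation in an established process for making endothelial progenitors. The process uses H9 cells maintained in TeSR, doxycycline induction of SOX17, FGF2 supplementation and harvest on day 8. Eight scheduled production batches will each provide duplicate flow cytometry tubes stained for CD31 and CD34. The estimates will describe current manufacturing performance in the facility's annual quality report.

Maintenance medium becomes a design concern when H9 cells are being programmed for maximum purity. In that setting, several passages in E8 give about 90% CD31+CD34+ cells, and remaining in TeSR lowers conversion. The quantity sought here is the variation of the current process, of which TeSR is a defining part. Introducing E8 would mix a deliberate process change into that estimate.

Each batch will be sampled at its normal day 8 harvest. The outcome will be the percentage of live single cells positive for both CD31 and CD34, with gates set consistently from staining controls. Duplicate tubes will be averaged to give one value per batch, and their disagreement will be reported separately as an indication of assay repeatability.

The report will show all eight values with their mean, standard deviation and range. Low purity alone will not justify excluding a batch, and the figure for E8-grown cells will not serve as a pass mark. All eight batches will proceed in TeSR under the existing procedure.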